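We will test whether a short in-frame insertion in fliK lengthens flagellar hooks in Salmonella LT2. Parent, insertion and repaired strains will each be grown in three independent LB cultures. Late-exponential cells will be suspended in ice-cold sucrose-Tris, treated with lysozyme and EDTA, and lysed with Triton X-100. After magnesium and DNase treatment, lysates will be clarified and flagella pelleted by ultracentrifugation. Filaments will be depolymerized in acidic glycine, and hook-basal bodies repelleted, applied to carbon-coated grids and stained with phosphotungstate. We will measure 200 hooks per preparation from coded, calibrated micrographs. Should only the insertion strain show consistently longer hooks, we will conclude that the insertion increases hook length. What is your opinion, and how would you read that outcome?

It helps to start with the size of effect you could expect. Normal Salmonella hooks are about 55 nm long, with a spread of roughly 6 nm. If FliK acts as a ruler, each added residue might contribute roughly 0.2 nm, so ten or twenty residues would add about 2 to 4 nm. Two hundred hooks give a standard error near 0.4 nm per preparation. Even though single hooks are measured less precisely than that, such a shift should be detectable, and the independent cultures will show how much preparations vary.

The acid step could mislead if it eroded hooks or left filament stubs that were counted as hook. However, hooks withstand conditions that dissociate flagellin, and the two structures differ in appearance. The insertion alters FliK, which is not part of the finished hook, so there is little reason for acid sensitivity or stain shrinkage to differ between strains. Residual junction proteins would add about the same length in all three.

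Selective recovery deserves more thought. Pelleting flagella may favour structures carrying filaments, and an impaired FliK can produce very long hooks without them. Losing those would understate the lengthening, though, and would not create it. A few nanometres of hook will barely affect sedimentation of a particle attached to micrometres of filament.

Finally, an unrelated mutation acquired during construction could lengthen hooks, but it should persist after repair. A repaired strain that matches the parent makes that explanation unlikely.

I would go ahead as planned. If only the insertion strain has consistently longer hooks, I would be quite confident that the insertion increases hook length under these conditions, with little risk of a preparation artefact. That would not establish whether it acts through a longer ruler, slower FliK export or less efficient switching, but your stated conclusion does not depend on which applies.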